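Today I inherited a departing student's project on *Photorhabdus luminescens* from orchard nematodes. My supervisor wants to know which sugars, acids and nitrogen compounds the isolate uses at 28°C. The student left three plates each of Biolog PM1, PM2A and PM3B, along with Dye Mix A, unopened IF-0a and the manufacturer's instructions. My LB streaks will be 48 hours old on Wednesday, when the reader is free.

I shouldn't commit these plates to IF-0a. It is reported to inhibit both respiration and growth in *Photorhabdus*, so a blank well might tell me nothing about its substrate. Replacing it comes before adding nutrients.

Tomorrow I'll prepare sterile M9 without ammonium (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) and add dye to 1×. Tested strains couldn't use inorganic nitrogen, so the PM1 and PM2A portion gets 0.05% Casamino Acids, kept low because it also supplies carbon. The PM3B portion gets only 20 mM D-mannose, and I'll check it with glutamine.

On Wednesday I'll adjust cells to 85% transmittance, bring 0.12 mL to 12 mL per plate, and dispense 100 µL per well. I'll record every 15 minutes for two days, accepting substrates whose replicates all exceed their negative controls.

Since the inhibition report comes from one laboratory, I'll first compare both fluids in a blank plate, matching cells and dye and giving each both supplements. That is worth moving the main run back.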